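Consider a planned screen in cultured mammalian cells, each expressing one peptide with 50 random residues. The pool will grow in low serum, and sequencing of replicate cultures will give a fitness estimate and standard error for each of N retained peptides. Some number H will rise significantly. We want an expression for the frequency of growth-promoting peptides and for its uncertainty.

The natural first attempt is q = H/N, with variance q(1 − q)/N. This assumes N independent draws.

Now follow how sequences reach the table. An original insert may contribute one entry or several near-identical ones, perhaps through mutation, construction or recurrent read errors. In E. coli, such relatives can pass filters in every replicate, and one family can hold about a fifth of the entries. Their prevalence in mammalian libraries is unknown, but grouping them is cheap.

Let the families have sizes m, and suppose relatives share their outcome. Each family contributes m²q(1 − q) to the variance of H, so the variance of H/N is q(1 − q)Σm²/N². The effective sample size is therefore N²/Σm². A family of size N/5 caps that at 25, however large N becomes.

Counting each family once restores independent units. Cluster by single linkage on residue mismatches, choosing a stable cutoff between 6 and 29. Keep the member with the highest 1/SE² from each of the F families. If h of them rise significantly, report N, F and the rate h/F among detectable families, with a binomial interval based on h and F.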